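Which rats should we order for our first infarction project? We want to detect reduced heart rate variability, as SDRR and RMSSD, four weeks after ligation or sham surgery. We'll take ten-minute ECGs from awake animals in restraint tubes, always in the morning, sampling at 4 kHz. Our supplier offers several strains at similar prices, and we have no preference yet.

Best answer: People usually fret about timing the R waves, but 4 kHz is ample.

You're looking for a decrease under conditions that may themselves push the measurement down. If healthy subjects are already close to the bottom, sick ones can't read much lower. A rat strain that responds to the tube with a fast, steady pulse could make infarction seem to have no autonomic effect.

For rats, that's only a suspicion. In restrained mice, C57BL/6 variability can be so low, probably through sympathetic predominance, that infarction barely reduces it. C57BL/6 × 129 F1 hybrids can begin three to four times higher and lose 60–80%, though even the mouse findings differ between labs.

So let baseline recordings pick your strain. Get a few rats from each of two or three, acclimatise them as planned, and record for ten minutes in your own tubes. Favour high variability, and check that it shrinks under atropine plus propranolol at rat doses. Then confirm a fall in a small surgical pilot. Use that to estimate deaths too: with hybrid mice you'd budget for losing half, but rats need their own figure.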